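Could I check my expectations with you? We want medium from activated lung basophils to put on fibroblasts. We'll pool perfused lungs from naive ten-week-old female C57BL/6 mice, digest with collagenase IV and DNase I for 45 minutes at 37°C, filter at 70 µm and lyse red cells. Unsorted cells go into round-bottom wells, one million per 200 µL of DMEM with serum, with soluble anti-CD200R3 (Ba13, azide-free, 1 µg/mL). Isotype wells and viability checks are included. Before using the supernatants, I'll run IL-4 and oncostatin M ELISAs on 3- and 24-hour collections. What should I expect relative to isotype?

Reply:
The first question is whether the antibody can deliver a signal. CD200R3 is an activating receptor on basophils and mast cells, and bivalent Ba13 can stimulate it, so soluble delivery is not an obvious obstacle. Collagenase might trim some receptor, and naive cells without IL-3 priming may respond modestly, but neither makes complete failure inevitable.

Success isn't assured either, since basophils digested from lung need not behave like other preparations, and none of your wells independently shows that they can respond. Reasoning stops there, and the rest comes from limited experimental findings. In lung digests, Ba13 at your dose can release no extra IL-4 or oncostatin M, for unknown reasons, whereas the anti-FcεRIα antibody MAR-1 induces both without enrichment or priming.

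So be prepared for isotype-level readings at both times, even with enough responsive basophils. Laboratories' results are mixed, so test this by adding MAR-1 at 1 µg/mL and its isotype to the same digest. If MAR-1 alone raises IL-4, use it for your fibroblast medium, harvesting at 3 hours, when background is usually lower.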